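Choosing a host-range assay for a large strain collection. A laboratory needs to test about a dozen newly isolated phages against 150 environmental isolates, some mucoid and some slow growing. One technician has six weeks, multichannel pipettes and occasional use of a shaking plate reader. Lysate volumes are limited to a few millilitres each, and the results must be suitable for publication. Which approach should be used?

Use a spot screen on soft agar overlays, then confirm positives by efficiency of plating (EOP). This makes 1,800 combinations manageable.

- In week one, titre the lysates, group isolates by growth rate and pilot the awkward ones. Give slow growers a heavier inoculum and 48 to 72 hours. Use young cultures of mucoid strains, and record haloes separately from plaques.
- In weeks two and three, spot 5 µl of each phage at about 10⁸ and 10⁶ PFU/ml by multichannel, using one square plate per isolate. Two independent rounds need about 300 plates and under 2 ml of each dilution, sparing most of the lysate. Include buffer spots and each propagation host daily.
- In weeks four and five, spot tenfold series for positive or ambiguous pairs, using three independent cultures. Divide each titre by the same day's titre on the propagation host.
- Keep week six for repeats and broth tests of pairs giving zones without plaques, since some may still produce progeny. Infect growing cultures at about 0.1 phage per cell and titre on the propagation host at 0 and 24 hours, twice in duplicate. Count a reproducible rise beyond titration error and a cell-free control as amplification.

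Report EOP with detection limits. List hosts identified in broth separately, and untested zones as undetermined. If positives are too numerous, confirm plaques for all of them once and replicate a representative subset.

Save the plate reader for isolates that will not form readable lawns, since clumping and capsule distort optical density. For those too, a rise in phage titre after incubation is the best confirmation.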